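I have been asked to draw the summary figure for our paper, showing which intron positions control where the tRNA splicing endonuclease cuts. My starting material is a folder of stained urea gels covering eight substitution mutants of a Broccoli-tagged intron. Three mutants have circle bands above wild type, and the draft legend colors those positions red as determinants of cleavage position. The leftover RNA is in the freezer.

A small RNA circle may keep some structure in urea, so its mobility can reflect shape as well as length. These substitutions sit inside the circle, and they could slow it with both cuts exactly where they were. If I color positions by band height, I may publish a map of mis-splicing that never happened.

The figure therefore needs junction sequences. I will write out each expected circle assuming normal cuts, reverse transcribe the frozen RNA, including wild type, and amplify with divergent primers. Then I will sequence the products and align each to its own precursor. A position earns red only if the boundaries change, for example through retained exon bases or missing intron bases.

Where the junction matches, my legend will say that no splice-site change was detected, with conformation or modification as leading but unproven reasons for the shift. I have little evidence on how common such shifts are, so one mutant cannot vouch for the other two. For now, all three get the label "slower migration, cause undetermined."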